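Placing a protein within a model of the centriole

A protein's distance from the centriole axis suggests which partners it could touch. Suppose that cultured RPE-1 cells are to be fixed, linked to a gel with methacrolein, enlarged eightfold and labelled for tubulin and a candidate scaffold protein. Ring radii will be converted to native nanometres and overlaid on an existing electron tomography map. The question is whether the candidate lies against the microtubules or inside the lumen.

The overlay depends on centrioles swelling as much as the gel. Anchor separately for 7–10 minutes in 0.1% (v/v) methacrolein at 37 °C, and rinse immediately with PBS. Longer exposure restrains dense structures, so radii lose about a seventh by 20 minutes and a third by three hours. Scaling by the gel could then place a wall protein in the lumen.

Because this timing has had little testing, confirm before overlaying that the expanded tubulin diameter divided by its independent native value matches the gel factor. Otherwise, compare 3, 7, 10 and 20 minutes.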